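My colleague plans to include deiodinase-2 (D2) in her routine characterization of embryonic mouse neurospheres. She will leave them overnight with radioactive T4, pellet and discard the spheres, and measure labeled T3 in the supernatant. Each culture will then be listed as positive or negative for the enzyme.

Keep the pellets. Medium sampling misses active D2 in day-20 human cerebral organoids from one male iPSC protocol, which is reason to check it in neurospheres. Sonicate washed, equally aged spheres on ice, incubate with freshly purified outer-ring-labeled T4 and dithiothreitol, and measure labeled T3 by chromatography against tissue-free blanks. This detects the enzyme without requiring cells to release its product, although it doesn't establish how much they make while alive. Score the cultures from their sonicates, and head the column "D2 capacity."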